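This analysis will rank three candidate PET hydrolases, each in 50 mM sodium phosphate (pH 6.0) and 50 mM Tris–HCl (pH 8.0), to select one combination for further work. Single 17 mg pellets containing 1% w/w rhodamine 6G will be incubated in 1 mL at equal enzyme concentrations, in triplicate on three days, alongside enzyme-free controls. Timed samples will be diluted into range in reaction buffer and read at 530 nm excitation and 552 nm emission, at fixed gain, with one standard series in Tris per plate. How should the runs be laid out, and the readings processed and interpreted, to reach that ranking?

Each pellet holds 170 μg of dye, giving about 350 μM on complete release. Dye can leave through hydrolysis or simple leaching, but diffusion from glassy PET is slow, and matched enzyme-free controls capture the surface burst. Once freed, some cationic dye may remain on the pellet or tube. Even 1% release gives about 3.5 μM, however, so adsorption would have to be substantial and unequal to reverse a clear ranking. It matters mainly near background.

In solution, the dye meets two buffers but only one calibration. Rhodamine 6G keeps its charge and essentially the same fluorescence between pH 6 and 8, and neither buffer is an appreciable quencher. Its hindered ester is unlikely to be cleaved extensively, and the product would still fluoresce. Dilution removes dimerisation and inner-filter losses before reading. The Tris standards can therefore serve both buffers.

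The digested polymer leaves acid behind. A pellet contains about 88 μmol of repeat units, so conversion of a few percent can begin lowering the pH, sooner in the phosphate. This could flatten late curves, but should have little effect on early rates.

Each day should include all six combinations in triplicate and enzyme-free controls in both buffers, with common temperature, agitation and sampling times, and positions mixed across plates. Readings should be blank-subtracted, converted with that plate's Tris curve, multiplied by dilution and corrected for withdrawn volume. The time-matched control in the same buffer is then subtracted, and slopes are fitted over the early linear interval. Triplicates are averaged within days and the combinations compared across days. The consistently fastest combination should be selected, with differences smaller than day-to-day scatter treated as ties. The ranking can be read as relative PET-degrading activity, with differences between buffers reflecting pH and buffer identity together.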